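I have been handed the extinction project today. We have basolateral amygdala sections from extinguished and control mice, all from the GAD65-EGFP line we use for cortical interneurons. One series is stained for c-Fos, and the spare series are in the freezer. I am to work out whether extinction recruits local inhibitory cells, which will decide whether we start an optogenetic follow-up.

I cannot read c-Fos in a green cell as inhibition. Although this line is selective in cortex, about a third of its green cells here may be principal neurons, and their activation could produce the entire effect. That estimate is thinly supported, so I need my own. I will stain spare sections from several mice per group for CaMKII, c-Fos and interneuron markers, then divide CaMKII-positive green cells by green cells examined. Our decision will rest on marker-confirmed interneurons, with principal and unresolved cells scored separately.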